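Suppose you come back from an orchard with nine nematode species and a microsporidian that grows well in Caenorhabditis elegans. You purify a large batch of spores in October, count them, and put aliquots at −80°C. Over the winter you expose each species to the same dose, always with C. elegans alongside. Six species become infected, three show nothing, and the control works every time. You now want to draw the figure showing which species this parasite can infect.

Most people would mark those three as resistant, since the control worked. But storage at −80°C can erase a preparation's ability to infect a barely susceptible species while leaving it able to infect an easy one. Your control cannot reveal that loss.

So keep your six positives, and retest the three negatives with spores that have never been frozen. Grow the parasite in live worms and have larvae waiting. Purify, filter, count and plate on the same day. Give equal doses to at least two strains per species, add a higher dose, and include C. elegans and spore-free plates. Score meronts and spores after about 72 hours at 23°C, and recheck negatives at 120 hours.

A species infected only now is weakly susceptible. For the others, write "no infection detected under these conditions."

The evidence here is thin, and nobody knows how quickly the loss occurs. You can check by testing one preparation before and after storage, at identical doses, on the least susceptible strain it infects.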